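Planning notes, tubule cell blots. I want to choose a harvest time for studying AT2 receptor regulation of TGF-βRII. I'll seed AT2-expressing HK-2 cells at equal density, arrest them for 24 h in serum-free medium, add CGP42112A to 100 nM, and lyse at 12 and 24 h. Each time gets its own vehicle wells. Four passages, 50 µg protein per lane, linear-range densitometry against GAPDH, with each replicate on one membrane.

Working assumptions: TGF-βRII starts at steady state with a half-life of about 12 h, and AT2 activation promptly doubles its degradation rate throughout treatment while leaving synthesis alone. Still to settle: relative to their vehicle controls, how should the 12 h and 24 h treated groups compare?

I'll start with what the assumptions imply. Doubling degradation shortens the half-life from 12 h to 6 h, but synthesis continues, so the receptor falls towards half its original level. The gap to that new plateau halves every 6 h. That leaves 0.5 + 0.5 × 0.25, or 0.625, at 12 h, and 0.5 + 0.5 × 0.0625, or about 0.53, at 24 h.

What else differs between my groups? The later cells have spent another 12 h without serum, which could shift TGF-βRII or GAPDH. Each harvest has its own vehicle wells, though, so shared drift should largely cancel, as should exposure differences when each replicate sits on one membrane. A drug-induced change in GAPDH wouldn't cancel, but it would need to fall by about 15% between harvests, only in treated cells, to erase the expected difference. I have no particular reason to expect that in arrested cells loaded at equal protein.

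An off-target action of CGP42112A wouldn't cancel against vehicle either. The obvious candidate is AT1, but the compound binds AT2 at around a nanomolar or below and AT1 only in the micromolar range. At 100 nM I expect nearly full AT2 occupancy and little AT1 engagement, so an effect rivalling doubled degradation seems unlikely.

I therefore expect treated cells to show about 63% of vehicle at 12 h and 53% at 24 h, reductions of roughly 38% and 47%. The later group should be modestly lower, although a gap of nine percentage points may be hard to resolve with four blots. I'll harvest at 24 h for the larger effect, knowing that 12 h already gives about four-fifths of it.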